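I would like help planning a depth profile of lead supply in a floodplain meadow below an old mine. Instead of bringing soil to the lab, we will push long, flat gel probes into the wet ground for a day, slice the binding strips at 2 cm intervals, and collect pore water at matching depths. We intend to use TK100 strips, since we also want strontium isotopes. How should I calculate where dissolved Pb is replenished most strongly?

Build the Pb profile around Chelex probes. In day-long laboratory DGT deployments on heavily contaminated soil, TK100 reads about three to ten times more Pb than Chelex. It probably acidifies the soil and frees sorbed Pb, though method or run differences may contribute. Field probes need their own check, particularly as weakly buffered layers might show a larger gap and pass for zones of strong supply.

1. Deploy both probe types in a stirred, pH-buffered Pb standard, process them as you will the field strips, and correct any calibration error. Otherwise you could mistake an analytical offset for a soil effect.
2. Insert them in neighbouring pairs, in triplicate, for 24 hours. Record the temperature, sample pore water, and measure pH at each face along the profile.
3. Elute each Chelex slice in 10 mL of 1 M HNO3 for 24 hours. Take each TK100 slice through 10 mL each of 0.01 M HCl for one hour, 2 M for 24 hours and 6 M for 24 hours, measuring Pb in the last fraction.
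4. Calculate bound mass as m = ce(Vlayer + Veluate)/fe, using the eluate concentration and the slice and eluate volumes. Recovery, fe, is 0.95 for Chelex and 0.56 for that TK100 fraction.
5. Calculate cDGT = mΔg/(DAt), where Δg is diffusion layer thickness, D is the diffusion coefficient at field temperature, A is the slice's exposed area and t is time.
6. Divide by pore water Pb to obtain R. Barring measurement error, R above 1 signals mobilization, but lower values don't exclude it.
7. Compare the resins at each depth. Agreement permits either, a gap with acidification at TK100 favours Chelex, and a gap without it remains unexplained. Don't apply one correction factor down the profile.

Use Chelex as your working resupply profile, although it isn't proven to be the true one, and take Sr isotopes from TK100 after column purification.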